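A phosphorylated-to-total ratio on a western blot is meant to track a protein's modification. However, the inhibitor CHIR99021 can deplete its target, GSK3β, for unknown reasons, so the ratio can climb with no additional phosphorylated protein.

A bat's skin temperature before evening flight is meant to define "warm", so that torpor can be scored against it. At cool sites the skin may still be cold, and torpor goes uncounted. Both methods trust a benchmark that circumstances have shifted.

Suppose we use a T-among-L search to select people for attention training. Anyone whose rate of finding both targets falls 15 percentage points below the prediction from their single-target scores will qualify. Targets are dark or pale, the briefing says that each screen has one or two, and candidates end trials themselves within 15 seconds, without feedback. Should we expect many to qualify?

Here too the benchmark is measured under conditions that can shift it, taking the score along. Single-target accuracy corresponds to total protein or preflight temperature. Candidates assured of a target persist until their first find, then feel free to leave. Expect too many to qualify, some merely for taking the briefing seriously.

Without feedback, guaranteeing a target raises the baseline while leaving dual-target accuracy nearly unchanged, which exaggerates second-target misses. Before selecting anyone, change the briefing to "zero, one or two", include some empty screens, and accept trials without clicks. Read each candidate's single-target and dual-target scores separately before applying the cutoff.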